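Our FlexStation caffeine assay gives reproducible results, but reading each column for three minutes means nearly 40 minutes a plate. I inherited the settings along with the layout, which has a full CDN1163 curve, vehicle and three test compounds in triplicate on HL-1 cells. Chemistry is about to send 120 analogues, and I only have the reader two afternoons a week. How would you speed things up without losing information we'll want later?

I'd shorten the screening read to about 60 seconds and change the layout, which will save even more.

1. Truncate your existing traces to check that potencies and rankings hold. Keep about 10 seconds of baseline and 50 after caffeine. That gives roughly 15 minutes a plate. Leave the sampling interval and dispensing alone.

2. Replace the full CDN1163 curve with eight vehicle, four maximal CDN1163 and four thapsigargin wells, spread across columns. Run the full curve once per afternoon at three minutes, since high CDN1163 doses can stretch half-decay in HL-1s from seconds to nearly a minute, possibly by slowing NCX. That may also inflate its peak, so score analogues against vehicle and use CDN1163 only to confirm that the plate responds.

3. Test the analogues at two concentrations, near the parent's EC50 and about five times higher. That takes three 96-well plates, so you can run all 120 in one afternoon and replicate on the second.

4. Take the best 15 to 20 into eight-point duplicate curves, five compounds per plate, favoring higher peaks with near-vehicle decay. Use the three-minute read here if late recovery matters.

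Export the raw traces so you retain baseline, peak and half-decay for every well, reporting a lower bound if the signal hasn't fallen halfway. Stagger dye loading and compound addition so every plate gets the same incubation.

If chemistry needs a potency for every analogue, run eight-point curves in single wells instead. That is 12 plates, or about one week per replicate.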